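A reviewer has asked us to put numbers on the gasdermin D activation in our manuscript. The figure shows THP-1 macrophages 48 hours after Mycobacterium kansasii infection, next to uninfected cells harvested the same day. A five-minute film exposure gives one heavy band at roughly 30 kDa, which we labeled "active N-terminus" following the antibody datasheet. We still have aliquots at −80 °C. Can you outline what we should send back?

Scanning the film and trusting the datasheet size is customary, but it cannot identify your band. THP-1 cells carrying mycobacteria may contain two antibody-reactive gasdermin D species just 1–2 kDa apart. Your heavy band could be the canonical fragment, its smaller neighbor, or both blurred together. If it is the neighbor alone, your label is a false positive, and another antibody could simply repeat the error.

Send back a new blot. Generate authentic fragment in differentiated THP-1 cells using four hours of 100 ng/mL LPS followed by 30 minutes of 20 µM nigericin. Put 20 µg next to equal amounts of your aliquots on an extended 12% Bis-Tris run, and shorten the exposure. The two-band pattern is not widely established, so this also tests whether you have it.

Report infected over uninfected actin-normalized intensity for the co-migrating band only, or just band/actin if the uninfected lane is blank. List any neighbor as unassigned. Until you have that comparison, change the label to "an approximately 30 kDa GSDMD fragment."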